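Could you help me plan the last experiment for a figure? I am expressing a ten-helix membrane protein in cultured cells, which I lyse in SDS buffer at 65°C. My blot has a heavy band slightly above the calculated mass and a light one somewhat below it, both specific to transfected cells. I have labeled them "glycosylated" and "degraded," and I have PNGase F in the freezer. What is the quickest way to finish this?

Check the preparation before using the enzyme, because your light band may be the intact, glycosylated monomer. Proteins like yours often run fast, and SDS extraction at 65°C can put most of the material into a tidy aggregate band roughly a quarter higher. That aggregate could shift with PNGase F too.

On the first day, split a fresh harvest. Freeze-thaw half with protease inhibitors, pellet the membranes (100,000 g, 30 minutes, 4°C), and extract overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors.

On the second day, spin again and leave the supernatant in reducing SDS buffer overnight at room temperature.

On the third day, run it beside the other half, prepared your old way. If harsh handling moves signal from the lower band to the upper, the upper is probably aggregate. If it is unchanged, it may be a real modification.

Confirm by looking for growth over 0 to 2.5 hours at 37°C. Then digest the mild extract, denatured at 37°C, alongside a mock, and probe both termini before finalizing your labels.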